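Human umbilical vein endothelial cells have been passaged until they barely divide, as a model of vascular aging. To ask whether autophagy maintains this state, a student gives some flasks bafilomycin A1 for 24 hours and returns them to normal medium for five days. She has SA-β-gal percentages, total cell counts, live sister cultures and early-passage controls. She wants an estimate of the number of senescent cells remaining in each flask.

Suppose a flask holds N cells, of which a fraction s are senescent, and each senescent cell stains with probability q. Neglecting false positives, the stained count is N × s × q. Comparing flasks reveals a change in N × s only if q is equal in both.

However, staining depends on lysosomal activity, and bafilomycin can push q close to zero for a week after removal. Requiring additional markers only selects a subset of the stained cells, so it cannot recover those missed.

The estimate must therefore use features independent of that enzyme. Label sister cultures with EdU for 24 hours. Let f be the fraction that is EdU-negative and exceeds the early-passage 95th percentiles for area and p21. Then N × f estimates the senescent count.

Propidium iodide cytometry supplies a companion figure, N × the fraction of intact singlets above 4C. This omits cells arrested at 2C or 4C, so favor f when polyploidy is low.

The interference is unconfirmed in endothelial aging. Check that f approximates the stained fraction without bafilomycin. If staining alone drops with the drug, q has probably changed.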